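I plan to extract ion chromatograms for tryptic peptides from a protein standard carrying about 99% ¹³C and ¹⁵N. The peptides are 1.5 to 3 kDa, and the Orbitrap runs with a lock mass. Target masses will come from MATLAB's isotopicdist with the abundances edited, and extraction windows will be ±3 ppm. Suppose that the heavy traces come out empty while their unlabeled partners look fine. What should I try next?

Best answer: Your target list comes from software being used a long way from the inputs it was designed around. Changing one input needn't change a program's other assumptions, so it can return many decimal places and still be less accurate than the measurement. Anything selected by those numbers inherits the error.

Here the program expects natural abundance, and your windows are narrow enough for a misplaced target to miss a real peak. You could end up blaming the spectrometer or discarding a good standard.

Try replacing the target list first. Near full enrichment, isotopicdist with only the abundances changed can be more than 5 ppm off for peptides and 15 ppm for intact proteins. Its Fourier settings and monoisotopic reference are probably responsible. The evidence is thin and the direction unknown, so don't apply a fixed offset.

Recalculate with a direct centroid calculator such as emass. At 100% labeling, each neutral mass should equal the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, well within 1 ppm. Then return to your working enrichment, convert to m/z, and extract again with the same ±3 ppm windows. If the list was at fault, the traces should appear.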